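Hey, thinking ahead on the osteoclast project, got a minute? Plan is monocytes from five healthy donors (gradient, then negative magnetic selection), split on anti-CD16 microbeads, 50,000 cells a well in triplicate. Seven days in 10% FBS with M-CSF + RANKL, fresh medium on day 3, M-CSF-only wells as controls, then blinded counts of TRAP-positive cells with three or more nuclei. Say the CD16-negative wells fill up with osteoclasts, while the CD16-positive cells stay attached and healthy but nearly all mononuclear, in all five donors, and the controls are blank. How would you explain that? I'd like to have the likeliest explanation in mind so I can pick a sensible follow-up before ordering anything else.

The two fractions share donors, medium and seeding number, and the blank controls show that osteoclast formation depends on RANKL. They differ in one handling respect, however: only the CD16-positive cells carry antibody-coated beads and are retained on the magnet. CD16 is a signalling Fc receptor, and Fc receptor engagement can alter osteoclast differentiation, so this effect does not cancel between the groups. To explain the result alone, a single labelling would have to block fusion almost completely through a week of cytokines and a medium change, in every donor. Early signals can redirect monocytes, but small beads applied in the cold and then internalised or shed seem more likely to shift the yield than to abolish it.

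Equal cell numbers also need not mean equal monocyte numbers. Residual NK cells would concentrate in the CD16-positive fraction, and fusion depends steeply on density. Contamination would have to be heavy, though, and NK cells adhere poorly, so a healthy attached layer of comparable density argues against it. That same observation argues against simple cell loss.

The likeliest explanation is therefore a real difference between subsets. Classical CD16-negative monocytes are the main osteoclast precursors in healthy blood, whereas CD16-positive monocytes are a more mature population that survives in M-CSF but responds poorly to RANKL by differentiating and fusing. CD16 would be a marker of that state, without necessarily causing it.

A sensible follow-up is to locate the block. TRAP staining of the mononuclear cells on the existing plates gives a first clue, followed by RANK expression and induction of NFATc1, cathepsin K and DC-STAMP. Weak NFATc1 induction would point to failed commitment, while normal NFATc1 and cathepsin K would point to failed fusion. Including one preparation sorted without anti-CD16, using CD14 intensity and CCR2, would check the remaining bead question.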